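Silence a worm gene using the neuronal rab-3 promoter, see lifespan change, and you might hastily credit neurons. But that promoter can also become active in the ageing gut, so either tissue could be responsible. Specificity established in one physiological state needn't survive into another.

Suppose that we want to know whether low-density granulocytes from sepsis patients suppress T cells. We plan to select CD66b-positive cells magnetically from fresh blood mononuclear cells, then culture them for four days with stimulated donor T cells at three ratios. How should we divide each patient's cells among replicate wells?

Before counting wells, notice that our attribution rests on a single marker, used in an altered state. Whatever else it picks up will have its activity assigned to the intended cell. Sepsis corresponds to the worm's old age, and monocytic cells to its gut. Replication could give us a very precise measurement of suppression by the wrong population.

In sepsis, CD66b beads can retain CD66b-low CD14⁺CD15⁻ monocytic cells as well as CD66b-high granulocytic ones, and CD66b purity includes both. So first reserve aliquots from every patient, before and after selection, to plot CD66b against CD14. Sort CD66b-high CD14⁻ cells, or deplete CD14⁺ cells first and recheck composition. Then allocate replicates from that smaller yield, dropping a ratio if necessary.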